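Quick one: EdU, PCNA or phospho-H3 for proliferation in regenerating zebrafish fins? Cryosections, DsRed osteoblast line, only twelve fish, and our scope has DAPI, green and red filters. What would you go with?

I'd go with EdU, detected with a green azide, alongside DsRed and DAPI. It gives crisp nuclei, needs no heat retrieval, and labels enough cells to get useful counts from twelve fish.

A reasonable start is about 10 µL of 10 mM EdU intraperitoneally per adult, 30 to 60 minutes before collection, keeping the interval identical between fish. Fix in 4% PFA overnight at 4°C, cut 12 to 14 µm longitudinal sections, permeabilise in 0.5% Triton for 20 minutes, and click for 30 minutes. The copper can dim DsRed, so follow with anti-DsRed and a red secondary. Try one fish first.

PCNA is better if the fins are already fixed or you can't dose the fish, but it usually needs retrieval, and it lingers in cells that have just stopped cycling. Keep it in green, since DsRed can survive the heat. That varies between labs, so check a retrieved, unstained section and add anti-DsRed if it has faded. Phospho-H3 suits questions specifically about mitosis, but gives too few positive osteoblasts per section to be my main readout.

With so few fish, stick to one time point, such as three days after amputation. Count the EdU-positive fraction of DsRed cells across several rays, and treat each fish as one replicate.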